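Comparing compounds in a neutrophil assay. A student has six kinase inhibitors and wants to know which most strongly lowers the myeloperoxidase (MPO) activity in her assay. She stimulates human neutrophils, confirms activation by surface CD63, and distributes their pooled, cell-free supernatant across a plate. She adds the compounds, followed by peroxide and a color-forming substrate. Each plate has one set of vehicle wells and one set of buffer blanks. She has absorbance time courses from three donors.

A hasty report might call a weaker color reaction a block of degranulation. These compounds were added after the cells had been removed, so the result concerns the activity of enzyme already released. For that question, the ordinary comparison with shared controls is right.

More elaborate controls are needed when inhibitors act on living neutrophils and the aim is to rank secretion. Surface CD63 can then remain substantial despite a full block of MPO release, to a degree that varies with the pathway. Treatment may also lower resting CD63. That setting calls for measuring cargo and pairing each treatment with its own unstimulated cells. Here, every reaction receives the same supernatant, and no compound can alter vesicle traffic or a cell's resting state. The CD63 stain only confirms that the starting cells responded.

The student can therefore proceed as for any enzyme assay:

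1. Inspect the time courses and select an early interval in which absorbance rises linearly.
2. Fit a slope for each well, and average the technical replicates.
3. Confirm that the vehicle rate is well above the blank rate and that solvent concentrations match.
4. Within each plate, calculate percent inhibition as 100 × [1 − (compound rate − blank rate) / (vehicle rate − blank rate)].
5. Average each compound's inhibition over the three donors, and display the individual values.
6. Rank the compounds at the concentration tested, treating differences within the assay's variability as ties.

She should describe the outcome as inhibition of measured peroxidase activity in neutrophil supernatant. As with any color-based peroxidase assay, a claim that a hit acts directly on the enzyme would require ruling out interference with the detection chemistry. Her present ranking needs no additional cell treatments.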